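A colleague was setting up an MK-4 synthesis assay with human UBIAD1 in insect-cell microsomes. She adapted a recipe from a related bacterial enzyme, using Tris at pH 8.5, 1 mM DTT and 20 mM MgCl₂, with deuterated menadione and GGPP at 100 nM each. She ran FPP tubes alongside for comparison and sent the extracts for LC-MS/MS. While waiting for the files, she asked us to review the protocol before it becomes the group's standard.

The line that needs attention is the 20 mM MgCl₂ in the GGPP tubes. That supplement is customary for the UbiA family, but with microsomal human UBIAD1 its effect reverses with the donor. MK-4 formation from GGPP is greatest without it, while the FPP and GPP reactions improve up to 30 mM. Her recipe probably weakens the signal she wants and strengthens its comparator. Replicates would share that bias and so could not expose it.

We recommend the following revision.

1. Make 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no added divalent metal. This is the starting buffer for MK-4.
2. Prepare separate GGPP and FPP series with 0, 0.1, 1, 10 and 30 mM added MgCl₂. Keep the low points, since the cost of a small supplement has to be measured locally.
3. Use 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM donor per 1 mL reaction. Include mock-infected microsomes and tubes lacking DTT, both of which should give little product.
4. Incubate for three hours at 37 °C. Quench with ethanol, add internal standard, extract with hexane and quantify by LC-MS/MS.
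5. Calculate the fractional MK-4 loss as 1 − (supplemented rate / unsupplemented rate). If MK-3 climbs while MK-4 drops, general damage to the enzyme is unlikely.
6. Write magnesium into the standard protocol only for a donor that benefits. Compare donors in one common buffer and at their separate optima, always stating the concentration added.

Findings are not uniform across laboratories. Purified, desalted enzyme given much more GGPP can benefit from magnesium and favour neutral pH, so she should verify both settings now and whenever the preparation changes. She should also avoid calling the enzyme metal-independent. Microsomes carry residual magnesium, and that claim would require chelation and add-back.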